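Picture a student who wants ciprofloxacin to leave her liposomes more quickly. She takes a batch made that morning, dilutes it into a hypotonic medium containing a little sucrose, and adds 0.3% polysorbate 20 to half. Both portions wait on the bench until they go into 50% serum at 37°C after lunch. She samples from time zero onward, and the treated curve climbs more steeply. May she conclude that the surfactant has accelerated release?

Begin by tracing the sample's temperature history, because that decides how you read the curves. Hers went from preparation to bench to warm serum, and was never frozen.

Why do I ask? Had she frozen it, the choice of surfactant would have been critical. Sucrose does not stop polysorbate 80 from agglomerating these liposomes during freeze-thaw, although polysorbate 20 and Brij 30 come through. Freezing also crystallizes the drug inside. A thawed sample can therefore show plenty of free drug at the outset while its remaining contents escape only about half as fast as before.

Nothing in her day would produce those effects. Liquid liposomes with 0.2–0.4% polysorbate 20 under hypotonic conditions are just what you would choose for faster release throughout.

So she does the ordinary analysis. For each portion, she subtracts the starting percentage of free drug from the thirty-minute percentage, divides by the percentage initially encapsulated, and multiplies by one hundred. She confirms the difference across replicates and reports that the surfactant accelerated release. Her straightforward reading is right.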